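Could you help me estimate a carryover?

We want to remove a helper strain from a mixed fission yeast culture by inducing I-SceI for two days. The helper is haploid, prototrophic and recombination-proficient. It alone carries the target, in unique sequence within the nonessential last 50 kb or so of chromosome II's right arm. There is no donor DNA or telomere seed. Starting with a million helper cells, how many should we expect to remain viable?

Your scheme treats a molecular event and its visible consequence as interchangeable. When the consequence needs some additional condition, the event can occur everywhere and leave no sign. Antibody staining of the copper pump ATP7A is an example: the protein shows when gathered in the Golgi, but a normal amount scattered through the cell can look absent.

Your additional condition is that the break be irreparable or cost the cell something essential. Without that, the helper will persist, and you might wrongly blame failed induction.

Expect potentially the whole million to survive, and to keep dividing. Breaks about 50 kb from this end can heal in practically all cells. The terminal piece is expendable, and the DNA is degraded about 19 kb inward to a repeat, where recombination provides a replacement end. Neither a seed nor a donor is needed, and the survivors have no target left.

Rebuild the helper with the site at an internal locus such as lys1, flanked by essential genes but not by nearby direct repeats. Confirm early cutting by Southern blot, then plate the helper alone with and without induction, alongside a no-site control. Use that surviving fraction to estimate carryover.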